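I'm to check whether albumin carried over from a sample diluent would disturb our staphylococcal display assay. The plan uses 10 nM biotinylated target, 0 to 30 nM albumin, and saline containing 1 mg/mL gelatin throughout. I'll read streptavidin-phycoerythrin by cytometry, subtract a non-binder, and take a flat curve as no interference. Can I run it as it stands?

Supposedly passive ingredients make me pause, because sheer quantity can magnify their minor effects. Even the citrate-phosphate used to keep yeast cultures neutral can stall early growth, though nobody knows why. In our assay, hundreds of micromolar albumin can boost binders while negatives stay flat, and it takes an unrelated binder of the same target to trace that sloping baseline.

But is there any great quantity here? My top dose is about 2 µg/mL, some 20,000 times below the physiological level. It adds just 0.2% to the protein already in every tube, so there is no concentrated albumin to produce the effect.

I'll go ahead with the existing controls, hold the target fixed, and compare each point with the albumin-free sample. A flat curve will mean that this much carryover is harmless.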